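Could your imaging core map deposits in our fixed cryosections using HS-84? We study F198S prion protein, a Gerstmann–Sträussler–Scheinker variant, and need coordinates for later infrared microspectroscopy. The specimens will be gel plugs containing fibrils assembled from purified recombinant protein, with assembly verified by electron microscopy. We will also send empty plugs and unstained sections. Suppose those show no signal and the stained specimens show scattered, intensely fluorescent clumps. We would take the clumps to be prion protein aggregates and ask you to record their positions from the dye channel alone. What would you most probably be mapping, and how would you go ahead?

What does HS-84 report? It is an oligothiophene that binds amyloid structure, so it does not identify a protein. Could another amyloid be present? In an F198S patient's brain, that would matter, because tau tangles accompany the prion plaques. But these plugs contain purified recombinant prion protein. There is no source of tau or amyloid beta, and electron microscopy has independently confirmed fibrils.

Could the clumps be autofluorescence? The dark unstained sections argue against that, and there is no tissue to supply lipofuscin. Could they be precipitated dye, or dye trapped in the gel? I take the empty plugs to be stained alongside the specimens. Either artefact should then appear there too, and it doesn't.

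Is a scattered pattern suspicious? I don't think so. Fibrils commonly bundle, and embedding would hold those bundles in place. Might some clumps include less ordered protein? They might, but they would still be prion protein aggregates, which is all you are claiming. The dye may also miss thin or weakly binding fibrils. That would affect a total count, but it does not undermine the positions of bright targets.

Will staining spoil the infrared measurement? At normal staining concentrations and after washing, I expect protein to dominate the amide bands of a dense clump. The remaining issue is practical. The coordinates must transfer between instruments, so I would mount the sections on an infrared-compatible support with reference marks visible in both.

I would most probably be mapping aggregates of your recombinant F198S prion protein, and I am quite confident of that. I would go ahead as you propose and record their positions from the dye channel alone.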